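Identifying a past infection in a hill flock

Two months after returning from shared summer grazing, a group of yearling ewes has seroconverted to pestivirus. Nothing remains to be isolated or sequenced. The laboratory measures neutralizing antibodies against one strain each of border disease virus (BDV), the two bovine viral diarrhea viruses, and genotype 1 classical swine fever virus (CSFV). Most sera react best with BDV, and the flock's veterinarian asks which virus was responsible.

The telling detail is that a single genotype stands for all of CSFV. Neutralization can differ more within a species than between species: sheep infected with a CSFV-related ovine pestivirus may have genotype 2 titers tens of times their genotype 1 titers, with BDV falling between.

A sound panel therefore includes two genotype 2 strains from the outset, and preferably the ovine virus. Compare species by their highest endpoint titers, never averaging genotypes, and require a fourfold lead. BDV is probable only when it also outranks genotype 2. The reverse result suggests a CSFV relative and warrants official investigation to exclude swine fever.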